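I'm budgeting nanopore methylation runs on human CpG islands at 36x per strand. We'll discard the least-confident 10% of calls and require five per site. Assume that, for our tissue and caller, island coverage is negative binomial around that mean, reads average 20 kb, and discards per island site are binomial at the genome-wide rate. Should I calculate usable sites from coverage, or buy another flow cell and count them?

You have a fixed quality bar followed by a minimum count. Such rules can wipe out a class of real cases that habitually falls short, much as a brightness mask in functional MRI deletes real cortex where EEG equipment has dimmed the image.

For that to happen, failures must cluster. With some nanopore pipelines they do, and your settings can cost about 10% of island sites, apparently mostly unmethylated ones. A coverage calculation would then promise too much.

Your discards, however, are binomial at the genome-wide rate, so an island call runs the same risk as any other. That is the condition under which random thinning works. Take the calculation and save the flow cell. Multiply mean coverage by 0.9, giving about 32x, keep the negative binomial's size parameter, and read off the fraction of sites with at least five calls.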